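Dear colleague,

Antibody staining is meant to tell cell biologists where a protein lives. Yet an antibody that works elsewhere in a cell can miss its protein in small nuclear bodies, even when a fluorescent tag shows it there. Its sites may be masked, or it may simply penetrate poorly.

Neuroscientists meet something similar when staining fixed brain for the reporter GFP. Neurons shine while astrocytes that also make it stay faint, probably because fixation obscures the binding sites. Heating sections can recover them. In each case, a reagent's success in one setting lends false authority to its failure in another.

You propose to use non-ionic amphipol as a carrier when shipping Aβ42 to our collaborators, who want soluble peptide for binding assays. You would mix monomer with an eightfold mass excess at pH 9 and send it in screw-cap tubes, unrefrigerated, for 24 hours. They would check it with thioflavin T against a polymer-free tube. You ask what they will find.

That polymer-free tube is your bright neuron. It can show that the dye works, while saying nothing about whether dye reaches fibrils surrounded by amphipol. Those could be your astrocytes, and our collaborators might measure binding to fibrils while believing the peptide soluble.

I expect a reassuringly low reading, and I would not trust it. Starting from monomer, this mixture can form abundant fibrils with barely a rise, possibly because polymer blocks the dye's grooves. There is no established unmasking step to match the heating of sections, so make a mock shipment and inspect both tubes by negative-stain electron microscopy, across several fields.

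If they can use oligomers, form those in dodecyl phosphocholine, add amphipol, and then remove the detergent with beads. The same polymer keeps that preparation fibril-free. Since fluorescence hardly distinguishes the two, please send the micrographs with whichever you ship.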